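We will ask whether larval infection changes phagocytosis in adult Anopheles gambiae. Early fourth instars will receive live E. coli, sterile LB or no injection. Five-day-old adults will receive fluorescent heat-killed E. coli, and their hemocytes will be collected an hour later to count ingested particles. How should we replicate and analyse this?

Dead bacteria in a study crossing life stages raise a question, since material that the host destroys may leave no lasting effect to replicate. Injected into larvae, heat-killed E. coli fails to improve adult clearance, probably because it does not persist as live cells and beads do.

That problem requires the dead cells to be the larval stimulus. Here the larvae get live bacteria, and the killed ones are simply targets for adult hemocytes to swallow. They can stay, and ordinary replication will do.

1. Run three independent trials, each with at least ten adults per treatment and sex.
2. Score coded slides, treating each mosquito as one observation.
3. Analyse treatment, sex and their interaction, with trial as a block.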